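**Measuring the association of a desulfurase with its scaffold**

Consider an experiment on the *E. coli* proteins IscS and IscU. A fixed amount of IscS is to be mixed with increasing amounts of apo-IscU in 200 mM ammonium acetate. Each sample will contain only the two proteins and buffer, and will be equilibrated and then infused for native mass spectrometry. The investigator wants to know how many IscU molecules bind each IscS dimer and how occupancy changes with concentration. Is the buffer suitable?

Ammonium acetate is the right buffer for this measurement. It causes trouble when IscS must drive cluster assembly on IscU in the solution being sprayed, because it inhibits that reaction. Continuous monitoring of assembly therefore calls for an optical comparison of buffers beforehand.

These samples, however, contain neither cysteine nor iron. Nothing is turning over, and the quantity of interest is binding. Whatever the mechanism of the inhibition, there is no assembly here for it to slow, and so no reason to switch to formate or run an assembly assay.

The titration follows ordinary practice. Exchange both proteins thoroughly into the same ammonium acetate solution, and measure their concentrations afterward. Record each protein alone to establish its mass and oligomeric state. Use gentle source conditions that preserve the complexes, and hold those settings constant across the series. Keep concentrations low enough to limit nonspecific association in the droplets. Then assign the free IscS dimer and its complexes with one and two IscU molecules, and plot their relative signals against added IscU.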